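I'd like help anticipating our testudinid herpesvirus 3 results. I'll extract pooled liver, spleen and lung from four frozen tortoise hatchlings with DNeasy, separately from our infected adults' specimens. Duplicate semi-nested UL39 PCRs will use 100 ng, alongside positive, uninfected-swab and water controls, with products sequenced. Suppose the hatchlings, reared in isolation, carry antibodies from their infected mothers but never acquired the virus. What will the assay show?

Maternal antibodies reach a hatchling through the yolk, but they are proteins and provide no PCR template. Freezing, proteinase K digestion and silica purification cannot create viral sequence. Carried-over salts, ethanol or liver pigments could inhibit amplification, but that would only weaken a signal, and none is expected here.

The main route to a false positive is viral DNA on instruments, surfaces or pipettes. Semi-nested PCR detects very few copies, and first-round tubes must be opened. Sequencing would not necessarily expose this, because the contaminant would be authentic UL39. However, isolated rearing and separate extraction remove the main contacts with adult material. Widespread amplicon contamination should appear in the water or swab controls, while sporadic carryover would rarely affect both duplicates. With ordinary clean handling, it is an unlikely outcome.

Tissue extracts may also supply more tortoise DNA than the control swab, allowing some mispriming. Still, 100 ng is a routine load, and a stray host product would have to match both the expected size and the viral sequence to mislead.

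All four hatchlings should therefore be negative in both duplicates, with no UL39 product to sequence. The positive control should give the expected band and sequence, and the uninfected swab and water should stay blank. The hatchlings could be seropositive and PCR-negative at the same time, which is just what passive antibody transfer without infection predicts.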